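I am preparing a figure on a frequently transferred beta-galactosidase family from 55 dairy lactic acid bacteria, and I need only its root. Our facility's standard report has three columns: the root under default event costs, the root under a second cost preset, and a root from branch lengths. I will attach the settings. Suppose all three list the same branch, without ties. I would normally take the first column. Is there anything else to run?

Your settings identify the columns as parsimonious reconciliation at loss/duplication/transfer costs of 1/2/3, reconciliation at 1/2/5, and minimal ancestor deviation (MAD). The choice matters when they disagree. In simulated prokaryotic families, 1/2/5 roots more accurately than 1/2/3, but heavy transfer still shifts roots tipward, so a family like yours would ordinarily go to MAD.

Here all three select one and the same branch. Raising the cost or switching methods would give you the tree you already have. Keep the default root, mention the agreement in your methods, and finish the figure.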